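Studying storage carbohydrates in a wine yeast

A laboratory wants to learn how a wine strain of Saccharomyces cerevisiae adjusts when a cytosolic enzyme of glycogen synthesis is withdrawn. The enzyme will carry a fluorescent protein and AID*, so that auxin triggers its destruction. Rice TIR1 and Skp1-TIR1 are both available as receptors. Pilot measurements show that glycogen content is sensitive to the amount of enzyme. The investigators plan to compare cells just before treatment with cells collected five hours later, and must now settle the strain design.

A hasty result could describe the untreated cells as normal when they were already short of enzyme. An investigator might pick plain TIR1 to avoid this, assuming that the fusion must be more aggressive because tethering should aid ligase assembly and improves depletion in fission yeast. In S. cerevisiae, that choice can cause the very loss it was meant to prevent.

At moderate expression, plain TIR1 tends to act faster but can lower the baseline by roughly a third. Skp1-TIR1 largely preserves it and takes two to three hours to deplete a target. A sensitive baseline and a five-hour window therefore favour the fusion. Proceed as follows.

1. Tag a terminus that the enzyme does not need. Consider capping the degron's outer end with Cup1 to reduce basal loss, and do not assume another cap will behave alike.
2. Build strains with each receptor under the same medium-strength promoter, since strong expression promotes leak. Keep the identical tagged strain without a receptor.
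3. Measure background-subtracted fluorescence F without auxin, and calculate leak = 1 − F(receptor)/F(no receptor).
4. Add 1 mM NAA in early log phase and follow F(t)/F(0). Treat the receptor-free strain too, because NAA itself can reduce the signal.
5. Sample this cytosolic enzyme over several hours. A nuclear target would need readings every few minutes with plain TIR1, which can clear it in about twenty minutes.
6. Keep the least leaky design that meets the deadline.
7. Compare enzyme abundance and glycogen in tagged and untagged strains without auxin. A tag can disturb either while growth remains healthy.
8. If the strain is later used for production, test induction on both sides of the diauxic shift, since arresting growth too early can reduce titre.

The receptor ranking is a default drawn from limited reporter evidence, and its mechanism is unknown. Steps 3 to 5 show whether it holds in the wine strain, and they should be repeated for another species, fusion design or TIR1 variant.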